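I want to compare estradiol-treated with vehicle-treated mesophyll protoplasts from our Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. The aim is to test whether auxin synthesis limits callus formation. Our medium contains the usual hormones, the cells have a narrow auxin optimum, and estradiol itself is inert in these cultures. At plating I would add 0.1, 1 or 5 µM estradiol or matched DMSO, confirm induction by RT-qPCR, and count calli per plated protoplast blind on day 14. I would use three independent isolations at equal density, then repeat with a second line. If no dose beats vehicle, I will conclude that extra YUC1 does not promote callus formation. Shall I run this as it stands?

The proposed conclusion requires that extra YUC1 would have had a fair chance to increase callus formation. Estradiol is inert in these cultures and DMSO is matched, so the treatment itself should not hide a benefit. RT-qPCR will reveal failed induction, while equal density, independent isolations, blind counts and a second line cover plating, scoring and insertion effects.

A fair chance also requires a control that lacks extra YUC1, yet every culture in this design carries the construct. Any expression without estradiol becomes part of the baseline. Suppose, for illustration, that wild type forms callus at 2%, basal expression raises this to 3%, and induction overshoots the narrow optimum and returns it to 2%. The planned comparison would show only inhibition, although a little extra YUC1 had improved the yield by half. Repeating it in a second line would not expose the error.

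Nothing in the stated facts establishes that basal expression is so effective. That possibility rests on limited experimental findings, which indicate that leakage alone can promote callus while strong induction gives no advantage over wild type. Whether these particular lines do so has to be measured.

The experiment should therefore gain a wild-type arm before it is run. Isolate and plate it alongside each transgenic preparation, treat it identically, and compare the genotypes at zero, 0.1, 1 and 5 µM estradiol. Extend the RT-qPCR to those wild-type cultures, so that the uninduced line can be placed on the expression scale as a possible low dose. An advantage over wild type in both lines would support promotion by YUC1, whether or not any dose beats vehicle.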